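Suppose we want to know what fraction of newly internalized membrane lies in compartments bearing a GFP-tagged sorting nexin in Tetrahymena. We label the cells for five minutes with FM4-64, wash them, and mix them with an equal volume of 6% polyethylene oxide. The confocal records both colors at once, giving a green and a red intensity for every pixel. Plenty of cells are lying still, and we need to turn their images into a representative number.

Begin by inspecting each cell throughout its depth in red alone, keeping only those with few or no large bodies containing smaller vesicles. The reason follows from how the score is built.

After thresholding each channel, let E be the summed dye intensity in endosomes and S the part also inside the green mask. The desired fraction is S/E.

Immobilized cells can also develop apparent multivesicular phagosomes, which contribute dye intensity P. If these lack green signal, the measured fraction becomes S/(E + P). Writing f = P/(E + P) gives (S/E)(1 − f). Thus, bodies holding a third of the dye would remove a third of the score. If they lie wholly within the green mask, the fraction instead rises to (S + P)/(E + P).

Both expressions approach S/E as P approaches zero, whereas averaging all stationary cells preserves the bias. Subtracting P is less safe than excluding the cell, because S and E may also have changed.

Affected cells accumulate with time, especially in polyethylene oxide, so image promptly and remount frequently. These equations predict a bias that has not been quantified, so check your own scores and rejection rates against slide age.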